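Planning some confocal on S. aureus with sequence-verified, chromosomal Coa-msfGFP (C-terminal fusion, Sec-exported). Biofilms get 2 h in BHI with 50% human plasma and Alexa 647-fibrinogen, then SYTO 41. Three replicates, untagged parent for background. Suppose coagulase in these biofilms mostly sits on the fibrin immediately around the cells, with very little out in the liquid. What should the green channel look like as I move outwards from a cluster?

The straightforward expectation is a green shell. Signal should be strongest at the cell surfaces and in the fibrin immediately around them, overlapping the innermost Alexa 647 signal, and then fall steeply towards the level of your untagged parent as you move into the liquid. It will probably look patchy, following the fibrin, with dimmer centres where the SYTO 41-stained cell bodies sit.

What could undo that is the GFP parting company with coagulase. Sequencing confirms the gene but says nothing about proteolysis, and the tightly folded GFP barrel would stay fluorescent if the junction were cut. Free msfGFP has no particular affinity for fibrin, though, and a protein that size diffuses tens of micrometres in a matter of seconds through such an open mesh. It would spread through the well and become a faint, even background, with no way of building a false shell. To erase the real one, most of the bound fusion would have to be cut within your two hours.

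That seems unlikely here. Normal Sec processing removes the N-terminal signal peptide and leaves a C-terminal tag attached. The major secreted S. aureus proteases are mainly induced by agr at high cell density, whereas coagulase is made early in growth, and 50% plasma supplies plenty of protease inhibitors, including alpha-2-macroglobulin. A little clipping would only dim the shell and raise the baseline slightly, without moving the peak.

So the first reading holds. Expect green to peak on the fibrin hugging the cluster, drop over roughly a micrometre to a few micrometres depending on the thickness of that coat, and flatten at or just above the parent's background, even where far-red fibres carry on outwards.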